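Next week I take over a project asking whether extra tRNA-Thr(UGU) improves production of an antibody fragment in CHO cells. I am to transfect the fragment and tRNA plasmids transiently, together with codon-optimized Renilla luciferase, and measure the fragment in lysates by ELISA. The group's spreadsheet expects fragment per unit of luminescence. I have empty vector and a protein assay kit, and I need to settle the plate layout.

That spreadsheet assumes the luciferase ignores the tRNA. I know that in transiently transfected HEK293 cells this same tRNA raises codon-optimized GFP, which barely uses the matching codon, ACA. Whether that carries over to Renilla in hamster cells isn't established, but it shows that counting codons cannot clear my reporter. If luminescence climbs, dividing by it will make any gain in fragment look too small.

The layout therefore needs wells with Renilla and no fragment plasmid. Half get my highest tRNA dose and half get an equal mass of empty vector, in independent replicates. I will compare luminescence per total protein. A reproducible difference means I cannot treat Renilla as neutral.

Meanwhile, I will calculate fragment per total protein and Renilla per total protein, each relative to its own empty-vector value. A protein assay cannot correct for uneven delivery, so I will average separate transfections. The old ratio becomes reasonable once I have shown that neither the tRNA nor the fragment changes Renilla output. Until then, total protein is my denominator.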